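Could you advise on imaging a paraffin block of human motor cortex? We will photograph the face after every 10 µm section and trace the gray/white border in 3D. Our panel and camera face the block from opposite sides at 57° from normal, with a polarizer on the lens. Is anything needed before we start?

A mirror reflection from cut paraffin shows mainly knife marks and little anatomy. Your setup, exactly at Brewster's angle, records just that. Keep the camera fixed and the polarizer passing s-polarized light, then raise the panel a few degrees, aiming down at the cortex. Compare several heights on one face and take the strongest contrast before buried tissue shows, accepting some striping. Lock the panel, then identify gray and white anatomically, because their brightness can invert. This guidance is qualitative, so confirm the border on a stained section.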